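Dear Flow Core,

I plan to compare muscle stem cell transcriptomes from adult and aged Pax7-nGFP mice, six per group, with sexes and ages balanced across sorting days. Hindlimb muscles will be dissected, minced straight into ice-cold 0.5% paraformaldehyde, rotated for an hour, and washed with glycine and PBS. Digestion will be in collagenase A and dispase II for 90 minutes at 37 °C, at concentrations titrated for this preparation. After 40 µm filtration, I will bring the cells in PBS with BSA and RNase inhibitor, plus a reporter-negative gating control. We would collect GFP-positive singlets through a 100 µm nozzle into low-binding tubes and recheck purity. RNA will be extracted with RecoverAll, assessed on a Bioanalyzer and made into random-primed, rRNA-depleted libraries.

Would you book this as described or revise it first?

Fixing the muscle before digestion is the step that catches my attention, so I want to work out what it gains and costs. Live muscle stem cells begin activating when their niche is disrupted, and 90 minutes at 37 °C would induce stress genes, possibly to different degrees in adult and aged animals. Mincing straight into cold paraformaldehyde should arrest transcription before most of that happens. The order therefore protects the comparison.

Could fixation prevent the cells from being released? Crosslinked matrix is harder to digest, and aged muscle is more fibrotic, so recovery could be lower there. However, 0.5% for an hour in the cold is mild, glycine quenches the remaining aldehyde, and the enzymes have been titrated for this preparation. I see no good reason to alter the digestion.

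I also wonder whether the reporter will remain readable. GFP generally survives light fixation, and a nuclear reporter avoids dependence on surface epitopes that aldehyde or dispase might damage. Fixation and age both increase autofluorescence, but the reporter-negative control provides a background reference, while singlet gating and the purity check help expose contaminating events. Filtration and a 100 µm nozzle suit these small cells in a debris-rich suspension.

That leaves the RNA, where fixation could most easily cause failure. An ordinary extraction would recover crosslinked RNA poorly, but RecoverAll uses protease digestion and heat and is designed for fixed material. Fragmentation would bias poly(A)-based libraries towards transcript ends, whereas random priming with rRNA depletion tolerates it. Yields will be small, especially from aged mice, but RNase inhibitor and low-binding tubes limit losses, and the Bioanalyzer should reveal poor samples before library preparation.

I would book this as described. I am fairly confident in the design, because the downstream steps all accommodate the fixation. The main residual risk is modest cell and RNA yield from aged muscle, and nothing stated makes that serious enough to warrant revising the protocol first.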